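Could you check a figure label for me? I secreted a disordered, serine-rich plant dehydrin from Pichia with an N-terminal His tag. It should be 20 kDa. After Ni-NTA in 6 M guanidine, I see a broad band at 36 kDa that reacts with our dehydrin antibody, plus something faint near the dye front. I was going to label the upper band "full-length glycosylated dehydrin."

Hold that label, because a clipped dehydrin carrying O-mannose could run just as high. Surviving the guanidine purification doesn't establish that it has a tag, either. Tagless pieces can come along, probably through their own clustered histidines, and your tag may be down by the dye front.

Send the upper band for Edman sequencing first. Then compare anti-His and anti-dehydrin blots, ideally including a C-terminally tagged construct. Until both ends are accounted for, write "dehydrin-reactive band, apparent mass 36 kDa, possibly truncated."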